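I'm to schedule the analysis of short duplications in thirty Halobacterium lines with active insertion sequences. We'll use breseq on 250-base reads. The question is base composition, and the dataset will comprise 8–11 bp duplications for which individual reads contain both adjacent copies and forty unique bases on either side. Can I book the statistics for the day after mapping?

Tiny duplications called from short reads in a genome full of mobile DNA give me pause. A long insert can drop out of a report, probably because its reads map to copies elsewhere, leaving breseq to list only the duplicated target. My lengths are right for that.

That mistake, though, requires that no read has crossed the entire altered site. Every allele in my dataset will have been read from one unique flank, through both copies, into the other. There is nowhere for an element to sit.

These will be true tandem duplications. I'll take their lengths as called, extract the sequences and book the statistics for the following day.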